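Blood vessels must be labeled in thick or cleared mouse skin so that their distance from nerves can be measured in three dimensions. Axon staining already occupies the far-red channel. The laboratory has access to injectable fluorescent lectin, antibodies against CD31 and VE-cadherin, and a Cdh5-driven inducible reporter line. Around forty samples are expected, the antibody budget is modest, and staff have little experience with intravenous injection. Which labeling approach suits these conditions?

I would use whole-mount CD31 staining with a Cy3 or Alexa Fluor 568 secondary. It outlines vessels down to the capillaries, needs no injections or breeding, and avoids the strong green autofluorescence of skin. Forty samples at 300 µl each and a 1:200 dilution consume only 60 µl of primary. VE-cadherin gives a junctional pattern that is harder to turn into a continuous surface, and it also weakly stains the perineurium, the CD31-negative sheath around nerve bundles.

Depilate the skin, fix it flat in 4% paraformaldehyde for two to four hours at 4°C, and cut pieces about 5 mm square, removing unneeded fat and muscle. Block overnight in 5% donkey serum with 0.5% Triton X-100. Rock in primary for three days at 4°C and cross-adsorbed secondary at 1:500 for two days, washing for a day after each. Choose a CD31 host species different from that of the axon antibody, then dehydrate in ethanol and clear in ethyl cinnamate.

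First try 1:100, 1:200 and 1:400 on spare pieces and check the middle of each stack, since poor penetration inflates nerve-to-vessel distances. If the center is dim, extend the incubation or use 100 to 200 µm slices. Lymphatics also stain, but are dimmer, wider and blind-ended, and adding LYVE1 to this pilot will help staff recognize them.

The reporter can label perineurium too, producing tubes that look like vessels touching the axons and falsely shorten your distances. Even if the experimental mice already carry it, define vessels by CD31 in a separate channel. The reporter also needs tamoxifen, labels lymphatics, and is safest with aqueous clearing. Lectin is worth learning only if perfusion matters, because a poor injection looks like missing vessels.

Clear all samples identically, since shrinkage changes distances, and image with z steps of about 1 µm. Measure to the vessel surface, check channel alignment with multicolor beads, and treat each mouse as one replicate.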